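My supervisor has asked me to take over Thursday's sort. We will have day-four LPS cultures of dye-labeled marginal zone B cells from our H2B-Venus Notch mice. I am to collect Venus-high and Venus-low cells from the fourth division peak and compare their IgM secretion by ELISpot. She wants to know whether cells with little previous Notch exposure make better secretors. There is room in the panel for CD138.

What would my low tube contain? Even within one generation, dimness becomes commoner as CD138 rises, so I would probably enrich plasmablasts whatever their Notch past. Some founders also start that way: around half of marginal zone cells are dim with plenty of Hes1, and they look primed for differentiation. Better secretion would therefore not demonstrate less exposure.

I will compare Venus fractions at matched CD138, then sort fresh dim and bright founders, measure their Hes1 and culture them apart. The evidence for these patterns is only correlative, so I need that check.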